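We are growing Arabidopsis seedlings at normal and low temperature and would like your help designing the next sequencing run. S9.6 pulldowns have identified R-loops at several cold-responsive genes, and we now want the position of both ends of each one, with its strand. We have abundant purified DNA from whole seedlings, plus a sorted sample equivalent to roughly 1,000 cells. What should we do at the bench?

The choice that matters most is the enzyme, and it should be mung bean nuclease. It digests the displaced strand and severs the junction with duplex DNA, yet the hybrid remains recoverable. A conventional restriction digest would give wide peaks that mostly end at recognition sites.

You may be offered S1 as an equivalent because it cuts well opposite nicks. Expect shifted boundaries and poorer strand-specific maps if you accept, and do not count on a shorter incubation to help. It may damage the hybrid, although that is unproven, and other conditions might suit it better.

For the seedling DNA, proceed as follows.

1. Reserve one aliquot for a restriction-digested library, and pretreat another with RNase H.
2. Digest the main sample and the RNase H control overnight at 37 °C, each with 5 U of TaKaRa mung bean nuclease in 100 µl. If you change supplier or DNA load, try doses on either side and pick one that tightens edges without sacrificing known peaks.
3. Purify by phenol-chloroform extraction and sonicate to approximately 250 bp.
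4. Capture hybrids with S9.6, prepare single-stranded DNA libraries and sequence.
5. Locate boundaries from repeated read starts on each strand, since sonication contributes scattered ones.
6. Verify that the RNase H control has lost the signal. Your peaks should share loci and strands with the restriction library, generally be shorter, and end within 5 bp of a restriction site much less often.
7. Digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. The first bases of reads should cluster at the designed junction. This matters because near-single-nucleotide accuracy has had little validation.

For the sorted sample, shorten digestion to two hours, add the first adapter before immunoprecipitation, and do the extension on the beads. Expect to miss roughly a third of the peaks, so absence there means little. In both sample types, the coordinates will be population averages.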